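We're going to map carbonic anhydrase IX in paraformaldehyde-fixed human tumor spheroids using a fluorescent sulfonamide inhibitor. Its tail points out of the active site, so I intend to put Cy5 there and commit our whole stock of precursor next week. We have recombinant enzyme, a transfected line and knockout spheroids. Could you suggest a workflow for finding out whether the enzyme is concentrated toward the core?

Hold back most of the precursor. With some inhibitors, the choice of dye shifts potency by orders of magnitude even when it sits outside the pocket, and staining can succeed in living cells yet fail after fixation. Whether your sulfonamide behaves this way takes a pilot to find out. Without one, a dark core could mean either little enzyme or a poor probe.

1. Prepare a little Cy5 conjugate and at least one with another dye.
2. Titrate them and the parent against recombinant enzyme in a single assay. A published affinity from another method is no substitute.
3. Stain live and fixed transfected cells identically, pretreating half the wells with excess unlabeled sulfonamide.
4. If blockable staining appears only in live cells, try changing the dye. If it appears in neither and potency is down, try changing the dye or linker. If staining resists competition, lower the concentration and look at unstained cells.

Take a conjugate with blockable signal in both preparations into fixed wild-type and knockout spheroids, and scale up the one that tells them apart.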